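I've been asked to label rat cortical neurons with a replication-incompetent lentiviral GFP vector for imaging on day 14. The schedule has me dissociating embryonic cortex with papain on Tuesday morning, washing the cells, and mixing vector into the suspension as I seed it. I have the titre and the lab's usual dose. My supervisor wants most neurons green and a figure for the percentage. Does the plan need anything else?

My first question is whether the particles can get to the cells. That becomes a concern in established cultures, where neurons have spent days assembling a hyaluronan-rich matrix with gaps that can be smaller than the vector. For those, I would consider including fresh hyaluronidase at 10–30 U/mL and leaving it with the vector for two days or more.

Here, though, the vector goes in at seeding. These embryonic cells will just have been dissociated and washed, and they won't have built that matrix yet. Day 14 is only when I image them. Whatever they deposit by then cannot block a vector that has already entered, so the enzyme would be an extra variable with no clear job to do.

I'll follow the schedule as written. The vector volume is the cell number times our usual multiplicity of infection, divided by the titre. I'll mix it in gently, leave out Polybrene, and feed normally. After imaging, I'll fix the cells, stain for NeuN, and report the percentage of NeuN-positive cells that are green.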